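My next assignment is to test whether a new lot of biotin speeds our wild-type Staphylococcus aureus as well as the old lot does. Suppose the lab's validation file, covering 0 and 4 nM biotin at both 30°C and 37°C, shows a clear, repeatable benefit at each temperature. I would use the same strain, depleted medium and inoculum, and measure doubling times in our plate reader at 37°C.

I'd move to 30°C if the benefit might be invisible at 37°C. That happens with JE2 in biotin-depleted Tris minimal succinate, where 4 nM takes about a third off the doubling time at 30°C and nothing measurable at 37°C. But the outcome varies from lab to lab, which is why everyone should check their own strain and medium.

Our file is that very check, and it gives me a clear response at 37°C to compare against. I'll run no biotin, 4 nM old lot and 4 nM new lot in triplicate at 37°C.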